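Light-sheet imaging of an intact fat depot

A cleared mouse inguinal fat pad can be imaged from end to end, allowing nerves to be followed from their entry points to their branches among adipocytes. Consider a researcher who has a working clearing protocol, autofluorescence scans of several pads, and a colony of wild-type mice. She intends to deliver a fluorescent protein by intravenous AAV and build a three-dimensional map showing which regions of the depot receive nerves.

The choice that most affects this map is the promoter. Because glowing adipocytes obscure fine fibres, the neuronal promoter hSyn1 seems a natural candidate. With systemic AAV9, however, it can leave both tyrosine hydroxylase (TH) and CGRP axons unlabelled. Most nerves in the depot make synapsin 1, but a short promoter fragment need not behave like the native gene. Amplifying with anti-GFP does not restore the missing fibres, so the map would show false gaps. CAG reaches both populations, although adipocytes supply most of its signal. EF1α reaches both with less of that background.

The procedure is as follows.

1. Inject AAV9-EF1α-GFP retro-orbitally at 1e12 vector genomes (vg) per mouse, and give control animals saline to establish autofluorescence. PHP.S and AAVrg are alternative capsids that also reach both populations.
2. Collect the pads after four weeks and immunostain them whole for GFP, TH and CGRP.
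3. In a pilot, score the proportion of each stained population that contains GFP, treating bundles, vessels and parenchyma separately. Rank vectors on coverage before background, and revisit the promoter or capsid if either population is absent.
4. Trace segments that lie clear of fluorescent cells, and classify them by their counterstain. TH alone does not prove sympathetic origin, since some sensory neurons also express it.
5. For a sensory map, retain the ubiquitous promoter in a Cre-dependent construct and use Nav1.8-Cre mice. About 3e11 vg of PHP.S injected into the pad limits spread, but plan on labelling only around a third of the targeted axonal area. Examine adipocytes and Cre-negative animals for leak.

The evidence behind these preferences is limited and qualitative, and laboratories disagree, which is why the pilot is necessary. Equal labelling in both sexes and accurate fine morphology have not been established, and the ranking may differ for brown fat or other delivery routes.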